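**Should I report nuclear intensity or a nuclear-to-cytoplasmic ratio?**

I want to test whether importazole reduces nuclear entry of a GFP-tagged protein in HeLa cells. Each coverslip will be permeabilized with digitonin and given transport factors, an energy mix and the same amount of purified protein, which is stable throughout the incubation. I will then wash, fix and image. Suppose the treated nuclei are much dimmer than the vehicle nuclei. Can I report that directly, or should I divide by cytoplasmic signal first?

Nuclear signal depends both on how much cargo is available and on how well it gets in. A dimmer nucleus therefore speaks directly to import only when the supply is the same in both conditions.

That becomes a problem in intact, transiently transfected human cells, where a few hours of importazole can lower a tagged protein's signal in cytosol and nucleus alike. Labs differ on whether totals drop, so people using that design should check whole lysates, include a non-nuclear protein with the same tag, and compare the proportional losses from the two compartments.

Your cells, however, are permeabilized and receive a fixed amount of stable, purified cargo. You set the supply with a pipette, so nuclear loss can be read directly. Dividing by the cytoplasmic signal left after washing would mostly add noise.

Run the assay in the ordinary way:

1. Prepare one import mix and split it, so that cargo concentration is identical across conditions.
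2. Add importazole to one portion and an equal volume of solvent to the other.
3. Include a reaction without transport factors or energy to establish background. Confirm that nuclei exclude a large fluorescent dextran, which shows that their envelopes are intact.
4. Incubate all coverslips for the same time at the same temperature, then wash and fix them identically.
5. Image with constant settings below saturation. Outline nuclei using a DNA stain, so that dim ones are not overlooked.
6. Subtract background and divide mean nuclear intensity with drug by that with vehicle. Repeat with three independent preparations.

Report the background-corrected nuclear intensity, and interpret a reproducible decrease as reduced import.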